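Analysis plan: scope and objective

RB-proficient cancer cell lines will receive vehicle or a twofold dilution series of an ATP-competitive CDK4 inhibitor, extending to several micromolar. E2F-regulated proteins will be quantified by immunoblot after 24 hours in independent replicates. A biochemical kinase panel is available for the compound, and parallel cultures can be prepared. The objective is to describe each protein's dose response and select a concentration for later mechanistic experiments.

Fitting a falling sigmoid by default could overstate suppression at the highest dose and dismiss a real upturn as noise. If that dose reaches CDK1 or CDK2, cells may accumulate in G2/M, where cyclin B1 and FOXM1 are abundant despite arrested growth.

Before examining the blots, we will estimate IC50 = Ki × (1 + [ATP]/Km) for each CDK, using constants from one platform and treating the results as approximate. If CDK1 or CDK2 is plausibly within reach, our stated prediction will be a decline, a trough and a partial rebound for some proteins. Otherwise, we will predict a simple decline.

Each protein will be plotted relative to vehicle without a monotonic constraint. We will report its trough dose and the difference between top-dose and trough signals, with uncertainty, separately for each line.

DNA content, RB phosphorylation and growth will be measured at matching doses, alongside an RB-deficient line and a more selective comparator. Doses causing G2/M accumulation or substantial RB-independent inhibition will be excluded from mechanistic follow-up. These correlations will not be used to name a responsible kinase.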